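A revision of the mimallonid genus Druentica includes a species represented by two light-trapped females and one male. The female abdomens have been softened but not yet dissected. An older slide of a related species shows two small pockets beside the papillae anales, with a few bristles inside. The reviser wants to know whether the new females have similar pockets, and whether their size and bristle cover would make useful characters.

Consider how bristles come to be on a finished slide. A male bears easily shed setae, some apparently lodge in the female's pouches during mating, and the preparator then extends and washes her. For each pouch, it follows that:

Final contents = starting contents − extension losses − cleaning losses.

Extension alone can remove most loose setae. Sparse final contents therefore fit either a full or a nearly empty starting pouch, and each term needs its own observation.

The starting contents require dorsal and ventral photographs of the submerged, retracted terminalia before any brushing or flushing. This record cannot be obtained later. Extension losses require extending slowly, saving the expelled material by side and repeating the photographs. Cleaning comes last.

Origin requires comparing the saved setae with the male's and the female's own in length, thickness and shape, and checking for sockets. Separate dishes and tools exclude accidental transfer. Since filling alters apparent size, taxonomic characters should come from the pouch walls.

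With only one female as precedent, the frequency of loss is unknown, but the paired photographs test each specimen.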